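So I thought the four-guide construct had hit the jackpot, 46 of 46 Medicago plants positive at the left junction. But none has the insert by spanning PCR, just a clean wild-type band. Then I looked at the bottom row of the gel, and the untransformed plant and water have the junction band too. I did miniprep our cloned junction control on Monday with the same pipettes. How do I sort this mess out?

The band in the water means contamination, almost certainly from Monday's junction plasmid, so disregard all 46 calls. Keep the plants, though, because spanning PCR favours the short wild-type allele and can miss a real heterozygous or chimeric insertion.

The quickest way forward is an assay the plasmid cannot support. Use the right junction, if it is absent from the clone, or move the left genomic primer outside the cloned fragment. Either should work on your existing DNA. Run several waters and untransformed DNA first.

Meanwhile, discard opened water, buffer, polymerase and working primers. Clean the bench, racks and removable pipette shafts with fresh 10% bleach, then rinse, as ethanol does not destroy DNA. Set up with filter tips and pipettes that never handle plasmids or PCR products.

Then repeat the old assay on water and on old and fresh wild-type extracts. A band in the water implicates the primer stocks or setup area. A band only in the old extract means the DNA preps are contaminated, so re-extract from new leaves.

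Believe a plant only when both junctions amplify from fresh DNA and sequence correctly. With 46 plants, a few or none would be unsurprising. In future, dilute the control elsewhere to about a thousand copies per reaction and add it last.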